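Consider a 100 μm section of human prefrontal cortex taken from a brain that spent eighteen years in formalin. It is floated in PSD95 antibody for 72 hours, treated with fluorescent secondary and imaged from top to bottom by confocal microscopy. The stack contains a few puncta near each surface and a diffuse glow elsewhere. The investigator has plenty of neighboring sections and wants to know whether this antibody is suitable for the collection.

The usual approach is to read weak staining as lost epitope and reject the antibody. That assumes antibody reached every surviving site. Write the intensity at depth z approximately as

I(z) = B(z) + A(z) × E(z) × f(z),

where B is background, A is optical efficiency, E is surviving epitope and f is the fraction labeled. One image cannot separate low E from low f. We must try to raise f before judging E, and each term suggests an action.

First, B can swamp a small signal. Reduce it before labeling with 18–24 hours of ultraviolet exposure in phosphate-buffered saline, using a 30-watt lamp.

Second, antibody enters from both faces, so f rises last at the center. Cross-linking plausibly slows its passage while binding depletes its supply. Fresh rounds address both, without retrieval or clearing. Treat with 0.3% Triton X-100 for 30 minutes, add 2% horse serum for a two-hour block, and shake in primary at 1:200–1:250 in that solution for 72 hours at 4 °C. Then make the decisive move of exchanging it for fresh primary and repeating. Longer paths take longer to fill, so start with two total rounds at 50 μm and three at 100 μm. Wash and apply secondary for two hours at room temperature, renewing it once at 100 μm.

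Third, A generally falls with distance from the objective. Thus a steady slope in I − B suggests optical loss, while a U shape suggests low central f. Plot this difference at identical settings for adjacent sections given one, two and three rounds, including the longest-fixed tissue and estimating B from no-primary controls. Accept the earliest round with even, properly punctate labeling. If none succeeds, try another PSD95 antibody.

This argument does not prove renewal better than more concentrated antibody or equal uninterrupted time. Practical support is mainly qualitative and from 50 μm sections, so the eleven-day check is needed here.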